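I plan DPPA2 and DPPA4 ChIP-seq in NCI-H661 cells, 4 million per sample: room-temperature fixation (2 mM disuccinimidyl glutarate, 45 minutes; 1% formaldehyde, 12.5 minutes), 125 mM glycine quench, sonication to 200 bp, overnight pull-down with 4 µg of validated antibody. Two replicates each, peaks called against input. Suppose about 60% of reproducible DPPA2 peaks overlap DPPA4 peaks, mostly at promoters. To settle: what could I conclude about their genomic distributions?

Let's follow the chromatin through. Glutarate and formaldehyde link neighbouring proteins, so could nearly an hour of fixation manufacture shared sites? It can capture indirect contacts, but random encounters mostly add diffuse background. To explain 60% overlap, they would have to recur at the same loci in both replicates. Since DPPA2 and DPPA4 form heterodimers, real shared targeting is much likelier.

Both fixatives also modify lysines and may mask epitopes, which mainly costs us weak peaks. The glutarate's DMSO carrier has little opportunity to redistribute proteins while they are being fixed, and imperfect glycine quenching just extends fixation until we wash. Sonication favours open promoters, which can also stick to beads. Input corrects only part of that bias, so we should distrust marginal peaks at very active genes, but strong, selective enrichment is hard to explain that way. Antibody validation should cover recognition of the other paralogue.

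We can conclude that DPPA2 and DPPA4 have substantially overlapping distributions in NCI-H661 cells, with shared sites mainly at promoters. We should calculate the reciprocal overlap too, and inspect DPPA4 signal at the remaining 40% before calling those sites DPPA2-specific. The result fits joint recruitment, although it doesn't establish direct or simultaneous DNA binding.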